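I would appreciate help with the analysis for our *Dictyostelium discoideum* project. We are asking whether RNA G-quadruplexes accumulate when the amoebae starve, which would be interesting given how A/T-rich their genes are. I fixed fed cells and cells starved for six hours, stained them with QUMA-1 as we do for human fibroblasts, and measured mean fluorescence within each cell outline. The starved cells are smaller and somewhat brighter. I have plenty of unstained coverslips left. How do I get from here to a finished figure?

First find out how much of that fluorescence comes from RNA. The dye's selectivity in human cells may not hold in your amoebae. In fixed *Plasmodium falciparum*, another A/T-rich organism, much of the staining appears nuclear and DNase-sensitive, and only part responds to RNase, so whole-cell values overstate RNA. The evidence is sparse and may not extend to *Dictyostelium*, but guanine-poor transcripts could likewise leave DNA supplying much of the light. A shrinking cell could then have a higher mean simply because its nucleus fills more of the outline.

Your spare coverslips let you check.

1. Permeabilise five sets from each condition. Assign them to buffer only, DNase at about 0.12 U/µl, RNases A and T1, DNase plus both RNases, and an unstained control.
2. Incubate them side by side at 37°C for one hour.
3. Stain all except the last set with 1 µM QUMA-1 and DAPI, then image with fixed settings. If the DNase-treated nuclei remain bright with DAPI, sort out the digestion before continuing.
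4. Record integrated nuclear and cytoplasmic intensities separately. Compare each digest with buffer-only cells from the same time point, and use the buffer-only DAPI images to check whether fed and starved cells differ in DNA content.
5. For each enzyme and condition, calculate (buffer-only − digested)/(buffer-only − unstained) as a rough sensitive fraction. There is no correction factor that you can borrow instead.
6. Inspect the double digest. Staining that persists suggests nonspecific dye binding or incomplete digestion.
7. Build the figure around signal that RNase removes and DNase spares, labelled as candidate RNA quadruplexes, and show the controls beside it.

If the starvation difference lies in that component, it is worth pursuing, although fixed cells cannot tell you how much RNA is folded in life. If DNase abolishes the difference, do not attribute it to RNA. Until then, describe your result only as a change in dye fluorescence.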